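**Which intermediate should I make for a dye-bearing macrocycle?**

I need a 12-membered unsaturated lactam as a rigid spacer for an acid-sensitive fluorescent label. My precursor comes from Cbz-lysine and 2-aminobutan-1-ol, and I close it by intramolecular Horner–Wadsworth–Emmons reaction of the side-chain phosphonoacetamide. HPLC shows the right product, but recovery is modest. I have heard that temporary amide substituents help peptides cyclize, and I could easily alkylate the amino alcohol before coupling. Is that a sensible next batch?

**Best answer**

Your yield depends on access to the aldehyde as well as on folding, and the amino alcohol's nitrogen ends up directly on the aldehyde's α-carbon. A large substituent there may leave you with no ring at all. Put 2,4-dimethoxybenzyl (Dmb) on lysine's ε-nitrogen instead, where yields around 80% are a reasonable expectation.

Install it first, by stirring Nα-Cbz-lysine overnight in methanol at 40 °C with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN. Then phosphonoacetylate that nitrogen, couple your unmodified amino alcohol and oxidize. Drip the aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, finishing around 5 mM, and leave it overnight at room temperature.

Four hours in 9:1 TFA/thioanisole at 50 °C strips Dmb and Cbz, so attach your dye afterward.

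Crowding is the likely explanation, though it is unproven and the evidence on placement is slim. Try a small batch against your present precursor. Don't scout with N-methyl, which helps too little to predict what Dmb will do.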